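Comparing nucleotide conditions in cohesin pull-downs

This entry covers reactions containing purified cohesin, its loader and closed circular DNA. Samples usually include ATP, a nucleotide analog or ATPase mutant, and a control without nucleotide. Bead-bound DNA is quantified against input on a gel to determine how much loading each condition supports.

1. Stop with cold 750 mM NaCl buffer and capture at 4°C. Exclude nucleotides hereafter to prevent renewed gripping.
2. Remove loose DNA with cold NaCl washes, one at 750 mM and three at 500 mM. These leave behind a prehydrolysis intermediate that encloses DNA between loader and Smc3 and mimics loading even in linearization controls.
3. **Keep half the beads at 32°C for 60 minutes in 500–750 mM NaCl.** This clears the intermediate, which otherwise makes hydrolysis seem unnecessary. Ice the other half in identical buffer as a reference.
4. Collect supernatants, wash in cold high salt, rinse at 100 mM NaCl and elute, separating released from retained DNA.
5. Double each recovery to correct for splitting, and divide by input. Report warm values as completed loading and cold values as total entrapment, alongside no-nucleotide background.
6. Exclude artifacts by confirming bead-bound cohesin, intact released DNA, and release of warm-stable DNA upon cutting.
7. Run a time course for new preparations, species, mutants or analogs, since the evidence covers only fission yeast. Choose a time when analog signal has bottomed out and ATP signal largely remains.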